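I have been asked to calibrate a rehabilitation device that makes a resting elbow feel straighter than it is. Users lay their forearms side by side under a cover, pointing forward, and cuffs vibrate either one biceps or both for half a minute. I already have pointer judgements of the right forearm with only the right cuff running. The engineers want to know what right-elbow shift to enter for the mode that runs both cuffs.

I should measure that mode directly, because copying the single-cuff value would probably overstate the shift by 2–3°, about a fifth. When forearms are parallel, vibration of the left biceps weakens the illusion in the right, even if I only ask about the right. I will compare baseline-minus-vibrated angles above horizontal with the left cuff on and off. Then I will repeat with the left forearm turned out 90°, where the gap should nearly close. The expected size is unestablished in patients, so I need readings from our intended users.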